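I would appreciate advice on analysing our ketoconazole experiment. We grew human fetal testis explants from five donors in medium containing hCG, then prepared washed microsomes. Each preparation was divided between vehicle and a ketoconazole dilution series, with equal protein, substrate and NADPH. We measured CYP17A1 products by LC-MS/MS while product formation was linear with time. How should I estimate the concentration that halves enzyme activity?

A quick verdict that hCG has spoiled these curves would throw away usable data. That worry belongs to living explants exposed to hCG and ketoconazole together, where stimulated Leydig cells may make up for a partial enzyme block. In that setting, hCG is best kept to a separate arm. Experience differs between laboratories and the evidence is slight, so check suppression with and without hCG if you later treat intact tissue.

You added the drug to washed microsomes. They have no intact cells to respond to hCG, and you fixed the substrate supply yourself. Any earlier effect of hCG on enzyme abundance is shared by all tubes from that donor. You can use the ordinary analysis.

First, subtract blanks and express product formation per minute per milligram of protein. Next, calculate remaining activity as 100 × treated rate/mean vehicle rate for the same preparation. Fit a logistic curve against log concentration for each donor, making sure the doses bracket half-maximal activity. Finally, report the geometric mean IC50, its confidence interval and the substrate concentration.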